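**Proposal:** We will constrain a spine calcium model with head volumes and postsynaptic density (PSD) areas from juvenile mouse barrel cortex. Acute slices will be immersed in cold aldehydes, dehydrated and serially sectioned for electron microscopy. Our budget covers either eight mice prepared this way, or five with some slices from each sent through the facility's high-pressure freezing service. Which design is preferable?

**Review:** In the first design, every absolute dimension rests on one chemical treatment. Crosslinking and water removal can deform soft material so reproducibly that extra animals merely make the wrong value more precise. In sea urchin embryos, for instance, ordinary fixatives destroy thin cellular projections while the tissue bearing them still stains convincingly.

Your convincing feature would be the PSD, which can retain its size while the head around it loses nearly half its volume. The model would then exaggerate the concentration change from a given calcium influx about 1.8-fold. Enlarging whole spines would instead overstate PSD areas by half.

Choose the second design, particularly since other groups report mixed results and you need to know what your own protocol does. Freeze within minutes of dissection, freeze-substitute, and match layer, resin and section orientation. Compare head areas and PSD lengths in about 300 random profiles per preparation, deriving a separate correction for each structure. Provisionally use ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs, and run the model with and without correction.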